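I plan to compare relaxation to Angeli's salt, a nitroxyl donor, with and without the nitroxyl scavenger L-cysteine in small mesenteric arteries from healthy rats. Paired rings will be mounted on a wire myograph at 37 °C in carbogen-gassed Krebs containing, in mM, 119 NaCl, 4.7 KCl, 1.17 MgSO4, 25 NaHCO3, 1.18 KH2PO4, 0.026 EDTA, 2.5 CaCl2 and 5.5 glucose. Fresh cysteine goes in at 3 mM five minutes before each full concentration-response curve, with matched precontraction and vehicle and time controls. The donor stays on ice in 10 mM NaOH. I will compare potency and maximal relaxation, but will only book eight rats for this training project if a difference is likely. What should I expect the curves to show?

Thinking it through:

Angeli's salt releases nitroxyl with a half-life of two to three minutes at 37 °C and physiological pH, and nitroxyl relaxes small mesenteric arteries largely through soluble guanylate cyclase. Thiols trap it very quickly. With a rate constant of around a million per molar per second, 3 mM cysteine leaves free nitroxyl a lifetime below a millisecond, so most should disappear before reaching the muscle.

That contrast could shrink if nitroxyl were oxidised in the bath to nitric oxide, which cysteine does not block and can even potentiate. Trace copper promotes this conversion. However, this Krebs contains 26 µM EDTA. Calcium is about a hundred times more abundant than the chelator, but copper binds it roughly a hundred million times more tightly, so trace copper should stay sequestered. I can set that concern aside.

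Could the cysteine itself be lost under carbogen? Its oxidation is also largely metal-catalysed, and it is added fresh just five minutes beforehand. Even 10 µM donor, consuming two thiols per nitroxyl, would use less than one percent of it. The scavenger should last through the curve.

The donor also yields nitrite, which cysteine will not remove. Nitrite is a weak dilator in oxygenated buffer, so it should matter only at the highest doses, where it may join escaping nitroxyl and a little nitric oxide in preserving the maximum. That would leave the separation at lower doses intact. Any effect of the alkaline vehicle or fading tone is covered by the controls.

Finally, eight pairs give about 80% power for a difference of 1.2 standard deviations of the paired differences. Even with scatter of half a log unit, a fourfold shift would be detectable.

I expect concentration-dependent, near-complete relaxation with the donor alone and a clear rightward shift with cysteine, probably around tenfold or more, with the maximum preserved or modestly reduced. I am confident that a potency difference is likely, so book the eight rats and go ahead as planned.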